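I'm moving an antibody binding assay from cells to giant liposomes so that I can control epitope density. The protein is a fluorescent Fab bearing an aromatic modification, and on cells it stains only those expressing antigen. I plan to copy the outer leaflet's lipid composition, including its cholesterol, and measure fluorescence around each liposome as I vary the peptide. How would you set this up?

Copy the cell's coat as well. Without a glycocalyx, liposomes can capture your conjugate through its aromatic group alone, and cholesterol makes this worse. Build in roughly 3 mol% DSPE-PEG2000 as a replacement.

That amount has little evidence behind it, so first try 0–5 mol% without peptide, at your assay's Fab concentration. Use the least PEG that makes the conjugate's rim-to-background ratio as low as unmodified Fab's. Only then vary epitope density, checking that a peptide with its critical residues changed to alanine gives no signal.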